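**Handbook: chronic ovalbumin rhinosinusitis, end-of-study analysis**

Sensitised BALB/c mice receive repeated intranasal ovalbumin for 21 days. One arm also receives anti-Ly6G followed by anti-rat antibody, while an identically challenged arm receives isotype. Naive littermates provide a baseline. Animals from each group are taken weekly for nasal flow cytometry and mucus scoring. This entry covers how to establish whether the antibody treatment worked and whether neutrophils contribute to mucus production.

Nasal mucosa contains Siglec-F+ neutrophils, which weeks of dosing may remove more consistently than their Siglec-F− neighbours. A combined count cannot show which were lost.

1. Inject fluorescent anti-CD45 intravenously just before euthanasia to mark circulating cells. Sample the nose itself, because Siglec-F+ neutrophils are scarce in blood, spleen and marrow.
2. Stain Ly6G after permeabilisation, because treatment masks it on the surface.
3. Leave Siglec-F and CD11c out of the dump channel, because neutrophils can carry both.
4. Select live, single, extravascular CD11b+ Ly6G+ leukocytes. Separate them with a Siglec-F fluorescence-minus-one control so that background is not scored as positive.
5. **Tabulate both subsets every week**, giving counts, percentages and totals. Depletion is 100 × (1 − mean treated count / mean same-week isotype count). Give each subset its own confidence interval and pass-or-fail decision, since one may pass alone.
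6. Relate mucus scores to the cells actually lost. Survivors remain untested, and an effect cannot be assigned exclusively to one subset because the antibody binds both.
7. Verify the pattern in each cohort, because the supporting evidence is slight and varies between laboratories.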